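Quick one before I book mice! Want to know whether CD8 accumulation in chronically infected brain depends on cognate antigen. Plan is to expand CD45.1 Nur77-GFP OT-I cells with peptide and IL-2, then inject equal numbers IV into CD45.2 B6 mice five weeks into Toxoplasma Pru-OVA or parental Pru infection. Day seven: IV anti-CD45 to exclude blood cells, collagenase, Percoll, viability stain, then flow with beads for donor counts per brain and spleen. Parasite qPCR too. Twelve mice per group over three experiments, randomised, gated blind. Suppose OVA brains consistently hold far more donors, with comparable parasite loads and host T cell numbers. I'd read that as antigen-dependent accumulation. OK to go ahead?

The measurement is the number of live CD45.1 donor cells recovered from brain and protected from the intravenous label. If cognate antigen made no difference, equally inflamed brains should hold similar numbers, because activated T cells can enter inflamed tissue regardless of specificity. The parental infection measures that background directly.

One alternative is that Pru-OVA produces a heavier infection or stronger general recruitment. Comparable parasite loads and host T cell numbers argue against this, and also make a large difference in tissue recovery unlikely. Blood contamination is addressed by intravenous labelling, while bead counts avoid the distortions of reporting percentages. Protected cells may include perivascular or meningeal cells, but the claim does not specify parenchymal location.

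Nur77-GFP could be misleading if residual signal from peptide stimulation were taken as evidence of recognition in the brain. Here, donors are identified by their congenic marker and the conclusion rests on counts, so that concern does not apply. Any rejection provoked by GFP or congenic differences should affect both groups and is an unlikely explanation for a large, consistent excess in one.

OVA could also expand or sustain the donors outside the brain, leaving more available to enter. That would undermine a claim specifically about local recognition or retention, but it is still antigen-dependent accumulation. The spleen counts will help show whether the effect is broadly systemic, although one time point cannot separate entry, proliferation, survival and retention. The proposed reading does not require that separation.

Go ahead as planned. Given the supposed results, I would be fairly confident that accumulation of these activated CD8 cells in chronically infected brain depends substantially on cognate antigen, with little risk that general inflammation explains the difference.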